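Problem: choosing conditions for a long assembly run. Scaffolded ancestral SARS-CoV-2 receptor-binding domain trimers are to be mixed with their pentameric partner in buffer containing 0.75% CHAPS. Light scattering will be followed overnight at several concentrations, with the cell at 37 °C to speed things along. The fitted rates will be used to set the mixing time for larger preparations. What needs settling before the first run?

Lower the planned cell temperature to 25 °C, and test that choice against a melting curve of your own trimers.

Reason: In 0.75% CHAPS, melting occurs at about 37 °C for one or more trimers of this design, although the literature value is about 49 °C. Scattering reports mass and cannot tell you whether the displayed domains are folded. A warm run could therefore give convincing rates for damaged particles or aggregates. Finished particles are stable at 25 °C, but the same has yet to be shown for free trimers.

Procedure:

1. Prepare a single trimer batch in assembly buffer with and without CHAPS. The detergent is only a suspect, and the size and direction of detergent effects depend on whose results you read, so no other lab's shift can stand in for yours.

2. Record tryptophan fluorescence for both in one ramp from 20 to 95 °C. Avoid fluorescent additives such as Triton X-100, which can swamp the reading.

3. If melting comes earlier with CHAPS, work below the start of that transition, or use less detergent provided the components stay soluble. If it comes no earlier, stay below the onset without any further allowance for detergent.

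4. Hold unmixed trimers and an assembly mixture at the chosen temperature for the length of a run. At intervals, compare their receptor binding with matching references from −70 °C. A clean size distribution is insufficient, because aggregation can lag binding loss by weeks.

5. Accept the temperature if binding is steady. If it declines, repeat colder.

6. Store finished particles at 22–27 °C or 2–8 °C, where size and binding persist for four weeks. At 35–40 °C binding starts falling within a week, and 28–34 °C should not be presumed safe.

Fit only the runs that preserve binding, and make the larger preparations at that same temperature.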